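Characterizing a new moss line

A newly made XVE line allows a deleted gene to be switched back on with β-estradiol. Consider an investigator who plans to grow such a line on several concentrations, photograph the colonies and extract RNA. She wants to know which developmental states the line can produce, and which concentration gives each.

Several states can lie below 1 nM, sometimes only twofold apart, so a conventional tenfold series can miss them. Other lines need 1 µM for maximal induction. Test 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM before concluding that rescue has levelled off or failed. Read low thresholds from the colonies, because RT-qPCR may show no difference there. The good bet is that each rise is simply too slight for it. Compare transcripts at the highest two doses. Make tighter spacing your first try around any low transition, and explore 1 nM to 1 µM if the highest dose adds expression or rescue.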